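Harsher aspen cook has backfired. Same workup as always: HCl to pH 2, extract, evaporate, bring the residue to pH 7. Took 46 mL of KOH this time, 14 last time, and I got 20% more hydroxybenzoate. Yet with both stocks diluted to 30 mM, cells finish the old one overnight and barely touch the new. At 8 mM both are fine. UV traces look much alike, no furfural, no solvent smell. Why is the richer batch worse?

Most likely your pH 2 extraction carried over extra acids, and their potassium salts now inhibit the cells. Aspen is rich in acetyl groups, and a harsher cook can release more acetate and degrade more sugar to formate and other small acids, which barely show by UV. Assuming the same KOH strength, you used 3.3 times the base for 1.2 times the product, so there is about 2.7 times as much salt per hydroxybenzoate. At 8 mM, that load falls below the old batch's at 30 mM, which fits your results.

Next likeliest is HCl carried over in entrained aqueous phase, leaving KCl. Extra phenolic inhibitors are a distant third, given the similar traces.

To check, divide the moles of KOH by the moles of hydroxybenzoate for each batch. Pure product needs about 1, and the excess estimates the other acids. Then spike the old stock at 30 mM with enough potassium acetate to match the new one, and run a matching KCl culture, both at pH 7. If only acetate stalls the cells, suspect organic acids, and if both do, salt alone is enough. Ion chromatography, or an acetate kit and a chloride strip, will show what is actually there. Check the final culture pH too, since consuming these organic salts drives it up.

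For this batch and future cooks, try extracting at pH 5.5, twice with equal volumes of ethyl acetate, which should leave most small acids behind as salts. Back-extract with plain water (about twenty portions, each an eighth of the starting solvent volume, topping up the solvent as it dissolves), then concentrate and neutralize. Check recovery on a sample first, since pH 5.5 is above your product's pKa.

If recovery is poor, extract at pH 2, wash the organic layer with a little brine and dry it over sodium sulfate. Evaporate thoroughly under vacuum, then add water and evaporate again two or three times to help strip acetic and formic acids. Do this before adding KOH, because their salts won't evaporate. If base demand stays high, nonvolatile acids such as lactic are likely, so crystallize the hydroxybenzoic acid from a little hot water and rinse it ice cold.

Meanwhile, you can try feeding in 8 mM portions, though potassium will still accumulate. On future cooks, KOH used per mole of product will flag a bad batch before the cells do.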